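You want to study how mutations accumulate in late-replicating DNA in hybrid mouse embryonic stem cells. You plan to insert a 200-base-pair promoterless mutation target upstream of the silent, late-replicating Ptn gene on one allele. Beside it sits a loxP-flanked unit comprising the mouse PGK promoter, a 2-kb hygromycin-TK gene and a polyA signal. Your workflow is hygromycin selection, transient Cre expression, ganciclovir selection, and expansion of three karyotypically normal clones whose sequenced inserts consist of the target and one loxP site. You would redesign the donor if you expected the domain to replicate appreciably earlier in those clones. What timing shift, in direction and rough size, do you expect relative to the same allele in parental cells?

We are comparing a parental allele with one that ends up carrying about 234 extra base pairs, but which has also spent time hosting an active gene. During hygromycin selection, PGK-driven transcription could well advance replication locally. Our mutations will accumulate after excision, though, so what matters is whether anything from that period persists.

For that we would need a chromatin state that maintains itself without the promoter. Replication timing is re-established in each early G1, and ganciclovir selection plus expansion from a single cell gives us twenty or so divisions for active marks to turn over and dilute. The native sequences that made the domain late are all still there. Any readthrough into Ptn should have been limited by the polyA signal, and its source leaves with the cassette.

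Could all three clones share something misleading? Ganciclovir also spares cells that have silenced TK or lost the targeted chromosome, but our sequenced inserts and normal karyotypes exclude those routes. Hygromycin might favour cells in which the locus was unusually open, yet that advantage ends when we withdraw the drug. Differentiation can switch Ptn to earlier replication, but nothing in this workflow pushes the cells that way more than ordinary subcloning does.

That leaves the insert itself. A short promoterless target and one loxP site supply no transcription unit, and are very unlikely to create an element strong enough to retime hundreds of kilobases.

We expect essentially no shift relative to the same parental allele, with any difference lying within ordinary clonal variation, roughly half an hour or less in either direction. We can be fairly confident that the domain will remain late, so we keep the donor as designed.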